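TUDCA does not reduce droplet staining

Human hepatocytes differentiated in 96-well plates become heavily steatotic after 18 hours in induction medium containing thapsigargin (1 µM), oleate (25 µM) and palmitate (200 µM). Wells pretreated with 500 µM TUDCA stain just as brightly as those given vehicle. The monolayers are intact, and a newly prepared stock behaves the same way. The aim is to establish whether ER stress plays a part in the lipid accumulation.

The likely cause is too much palmitate. Expect rescue to be clearest at 0 to 50 µM, marginal around 100 µM and essentially absent at 200 µM. At the top of this range, roughly half the staining or more needs no thapsigargin, although this does not wholly account for the failure.

To correct the problem, proceed as follows.

1. Titrate palmitate through 0, 50, 100 and 200 µM, designating the lowest two as the main tests. Leave oleate unchanged, or there may be too little lipid to measure a decrease.
2. Pair every thapsigargin condition with a fatty-acid-only condition at the same load. An albumin blank cannot reveal what the stressor adds.
3. Run both members of each pair with and without TUDCA pretreatment. With carrier, TUDCA-only and thapsigargin-only wells, this makes 19 groups of three wells.
4. Normalize staining to nuclei to obtain F (fatty acids), S (plus thapsigargin) and R (plus thapsigargin and TUDCA). Report the stressor's share, (S − F)/S, alongside the rescued fraction, (S − R)/(S − F). A small gap between S and F makes the latter unstable.
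5. Adopt the lowest concentration with a clear gap and reproduce the rescue in separate experiments.

If staining still does not fall, test CHOP and spliced XBP1 about 4 hours into induction, since endpoint samples can miss them. Unless TUDCA lowers these, the question remains open. To show that the assay can register a decrease, give 20 µM obeticholic acid 24 hours before the full medium.

If staining falls only at low loads, exclude cell loss and examine TUDCA's effect without thapsigargin. Claim an ER stress contribution only for those loads, noting that TUDCA is not specific. The concentration limits above are thinly established, so repeat the titration whenever the cell source or albumin ratio changes.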